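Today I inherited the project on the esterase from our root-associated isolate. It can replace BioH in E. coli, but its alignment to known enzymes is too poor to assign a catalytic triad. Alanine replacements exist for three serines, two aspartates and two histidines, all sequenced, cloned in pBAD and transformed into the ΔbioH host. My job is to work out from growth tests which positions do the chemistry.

My first instinct is to switch everything on and look for blank sectors. But biotin demand is only a few hundred molecules per cell. With around fifty times more protein after induction, even the nucleophile replacement might pass. Induction can also mislead the other way, because some esterases cleave an earlier pathway intermediate and inhibit growth when overproduced. Basal expression should be the basis of my judgment.

1. I will make M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and the selecting antibiotic. Glycerol allows the low background expression I want.
2. I will split it three ways. Batch A, the decisive one, gets 0.1 U/mL avidin to bind contaminating biotin. Batch B gets the same avidin plus 0.02% arabinose. Batch C gets biotin alone.
3. I will streak the seven mutants, wild type and empty vector on each. Everything should grow on C.
4. I will score A if the wild type grows well and the vector stays blank. If the wild type fails, I will titrate arabinose up from zero and stop at the minimum that works.
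5. I will treat growth on B alone as a severe defect, entirely compatible with a missing nucleophile. Failure on both A and B also marks a candidate. Wild-type growth on A means the position is probably not catalytic.
6. If all seven grow on A, I will reduce expression with glucose or a lower-copy vector, confirming that the wild type still complements before dismissing anything.
7. Because unstable proteins can mimic these patterns, I will purify the candidates and assay them against the wild type at 3, 10, 30 and 100 nM. One concentrated reaction could conceal a defect.

Evidence for rescue of nucleophile mutants is thin, and the leftover activity is unexplained. Mine may be completely dead, which comparing A with B will help me check.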